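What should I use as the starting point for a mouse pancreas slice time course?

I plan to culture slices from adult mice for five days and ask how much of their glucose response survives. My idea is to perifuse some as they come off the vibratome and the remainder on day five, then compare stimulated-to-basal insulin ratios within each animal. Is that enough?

Each ratio comes from dividing insulin collected in high glucose by insulin collected in low glucose, so either weak stimulation or high basal release pulls it down. In human slices, it is lower on cutting day than after a 24-hour rest, and a fresh reference flatters later cultures. That isn't established in mice, so check first.

From each of several animals, alternate consecutive slices between immediate perifusion and perifusion after 24 hours in culture. Use replicate chambers and identical washout. Record the ratio, absolute basal and stimulated insulin, and secretion relative to insulin content.

Why would fresh slices score low? Cutting might briefly stress the cells, or damaged cells might leak insulin into the basal samples. The cause is unsettled, and this comparison won't identify it, but your choice of baseline is the same under either explanation.

Keep immediate testing if both the ratio and content-normalized secretion agree closely between days. Wide scatter calls for more data, and weaker responses call for revisiting culture conditions. If resting raises the ratio or the response above basal, start your time course from rested slices.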